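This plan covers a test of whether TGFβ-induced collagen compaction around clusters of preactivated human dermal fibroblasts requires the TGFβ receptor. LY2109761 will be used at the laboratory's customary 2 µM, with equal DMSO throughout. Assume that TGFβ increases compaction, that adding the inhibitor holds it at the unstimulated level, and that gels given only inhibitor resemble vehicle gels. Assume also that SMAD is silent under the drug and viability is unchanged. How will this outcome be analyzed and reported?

The outcome will be read at face value, as support for receptor dependence of the induced compaction.

LY2109761 becomes misleading in these cultures at high concentrations. Suppression is lost above about 10 µM, and 20 µM promotes remodeling through MEK–ERK despite silent SMAD and healthy cells. Compaction that persisted at such a dose would call for a lower one before interpretation. Here the dose is 2 µM, compaction is suppressed, and the drug alone neither stimulates nor harms the cells. However the high-dose effect originates, it does not alter this reading, and no further titration is needed.

We will average clusters within each gel and treat independent cell preparations as the replicates. The primary contrast will be TGFβ plus inhibitor against TGFβ plus vehicle, given with a confidence interval. A second contrast, against unstimulated vehicle gels, will describe how complete the suppression is. We will keep the customary dose and report that receptor inhibition suppresses TGFβ-induced compaction.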